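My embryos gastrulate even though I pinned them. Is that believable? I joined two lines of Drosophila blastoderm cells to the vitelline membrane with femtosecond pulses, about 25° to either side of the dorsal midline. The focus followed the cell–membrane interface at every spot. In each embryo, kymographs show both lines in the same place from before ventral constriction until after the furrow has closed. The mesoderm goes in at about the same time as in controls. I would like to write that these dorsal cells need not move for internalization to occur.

**Best answer:** It is believable, and your sentence is justified.

Internalization in a pinned embryo is misleading when the pins have let go. That is expected if the laser is aimed 2–5 μm down into the tissue, where it produces only a passing restraint. Your focus was on the interface, which gives attachment lasting through invagination, and your kymographs cover that whole period on both sides. The mesoderm therefore went in while those cells were held.

Go ahead and write it up in the normal way. Treat both lines as stationary for the entire interval, score internalization for each embryo, and compare its timing with controls from the same developmental landmark. Give the focal position and the angles in your methods, and show a kymograph beside the closed furrow.

The outcome also fits the geometry. Lines within about 45° of the dorsal midline generally allow internalization, and they leave the lateral ectoderm able to shift ventrally. Keep your claim about the dorsal cells, just as you have phrased it.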